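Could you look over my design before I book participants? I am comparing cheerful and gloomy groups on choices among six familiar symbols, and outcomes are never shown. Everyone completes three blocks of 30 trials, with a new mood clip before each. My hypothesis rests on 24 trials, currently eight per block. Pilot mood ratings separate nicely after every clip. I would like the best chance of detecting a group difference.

Move all 24 key trials into block one, and preregister that block's group contrast as your primary test. Later clips can restore reported mood without restoring its pull on choices, so your ratings cannot vouch for blocks two and three. Eight per block could cost a third to a half of the effect, roughly doubling or tripling the sample you need. Keep only necessary fillers early and run the rest afterward. Evidence on the size of this fading is thin, so plot your pilot's choice differences by block as a check.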